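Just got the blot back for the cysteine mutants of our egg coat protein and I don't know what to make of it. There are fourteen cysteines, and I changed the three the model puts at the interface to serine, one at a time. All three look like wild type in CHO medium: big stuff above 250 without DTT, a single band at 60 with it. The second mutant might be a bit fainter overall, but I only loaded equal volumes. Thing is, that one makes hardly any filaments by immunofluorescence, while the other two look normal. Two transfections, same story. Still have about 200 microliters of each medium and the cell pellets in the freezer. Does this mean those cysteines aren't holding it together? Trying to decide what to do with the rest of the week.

Not necessarily. No single one is needed for disulfide-linked material, but they could be redundant, and that smear could hide weaker crosslinking or misfolded aggregates. Your second mutant may assemble incorrectly or simply be secreted less.

I'd try partial reduction, which should free lightly crosslinked subunits first. Run mutants beside wild type at five DTT doses from zero to your usual, 10 microliters each, heated identically. A higher monomer fraction at intermediate doses suggests weaker crosslinking, though indirectly. Confirm with another transfection.

Check secretion too. Run reduced medium and pellets beside wild-type dilutions, with a lysate loading control. Retention suggests misfolding, while less in both suggests low expression or instability.

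Then spin 100 microliters of each medium at 100,000 g for an hour and compare supernatant and pellet on a nonreducing 3 to 8% gel. Add 20 mM NEM beforehand to prevent disulfide shuffling. Less pelleting supports defective assembly, though aggregates pellet too.

Meanwhile, repeat the staining with less wild-type DNA. If filaments persist at matched secretion, that cysteine matters for assembly. Double and triple mutants can test redundancy next.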